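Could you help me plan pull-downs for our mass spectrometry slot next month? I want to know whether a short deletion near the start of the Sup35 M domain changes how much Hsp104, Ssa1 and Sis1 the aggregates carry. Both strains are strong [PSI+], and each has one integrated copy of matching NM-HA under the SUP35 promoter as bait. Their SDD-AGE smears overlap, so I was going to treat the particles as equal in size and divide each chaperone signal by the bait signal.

Check the bait before preparing samples. A co-expressed NM fragment can erase a mutation's effect on aggregate size, even at single copy, under the native promoter and with the same mutation. You could be capturing particles that have lost the difference you want to measure.

1. Start with wild type and mutant carrying no tracer. Confirm matched Sup35 levels and compare them by SDD-AGE. This pair decides what the deletion does to size.

2. Rebuild the bait as full-length Sup35 with HA between the M and C domains, including the deletion in the mutant's copy.

3. Run the tagged and tracer-free pairs on one gel. Proceed only if the bait preserves the direction and approximate size of any difference. Until then, your result is "no detectable difference in the presence of NM-HA."

4. Heat aliquots of each lysate in SDS at 53°C and 100°C, then measure the Sup35 entering an SDS-polyacrylamide gel. The soluble fraction, s, is the 53°C signal divided by the 100°C signal. With the validated bait, calculate binding as co-captured chaperone / [captured Sup35 × (1 − s)]. This keeps soluble bait from counting as aggregate. Plan enough replicates to resolve a change of about a fifth.

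5. If the shift is small or absent, grow the tracer-free strains in 3 mM guanidine hydrochloride for about 12 hours, stopping before they are cured. Wash it out and count heritable seeds during recovery, since steady-state counts can miss a defect. Provided conversion is unchanged, slower recovery with larger aggregates and more soluble Sup35 indicates impaired fragmentation. A weakened Hsp104 allele can make this easier to see.

Your smears may still overlap. Masking is established for only one deletion in strong [PSI+] and one background, so let the first gel settle your case before you spend instrument time.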